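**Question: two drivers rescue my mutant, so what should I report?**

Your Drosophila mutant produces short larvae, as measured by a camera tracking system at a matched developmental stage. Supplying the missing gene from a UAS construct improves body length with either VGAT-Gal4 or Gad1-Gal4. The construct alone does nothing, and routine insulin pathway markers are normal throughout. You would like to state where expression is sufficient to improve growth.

**Possible cause:** Each driver may rescue through different neurons. Their larval patterns differ and only partly match GABA staining. VGAT-Gal4 additionally supplies the gene to growth-controlling insulin-producing cells, which Gad1-Gal4 omits.

**Action:** Test those cells despite the normal markers. Attempt rescue with Ilp2-Gal4, then exclude them from the VGAT-Gal4 rescue using Ilp2-LexA and LexAop-Gal80. Verify exclusion by staining, since this application is untested, and compare matched controls within each sex. Lost rescue implicates them, weakened rescue suggests several sites, and intact rescue points elsewhere. Report the driver names without claiming GABAergic sufficiency.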